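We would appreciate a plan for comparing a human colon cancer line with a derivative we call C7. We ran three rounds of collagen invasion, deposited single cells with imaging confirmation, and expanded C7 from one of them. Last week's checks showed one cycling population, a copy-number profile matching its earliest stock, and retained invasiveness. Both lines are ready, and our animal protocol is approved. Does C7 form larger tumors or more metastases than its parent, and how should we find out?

A standard comparison of the two lines will answer this.

Attribution becomes difficult when an enriched population is injected without cloning. Parental-like cells can persist in such a pool for months and then produce most of its lesions, so you would have to compare each population's share before injection and in every lesion. C7 descends from one imaged cell and was verified last week. Cloning removed the cells that selection would have carried along, so you can proceed without that tracking.

1. Expand C7 from the verified stock with few additional passages. Grow the parent under the same conditions, and confirm that both are free of mycoplasma.

2. Choose the primary endpoint in advance. Set group sizes from the parent's known variability and the smallest difference you care about.

3. Randomize mice matched for age and sex. Inject equal numbers of viable cells at the same site, in the same volume and vehicle.

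4. Have someone blinded to the groups measure the tumors on a fixed schedule. For flank tumors, estimate volume as length times width squared, divided by two. Follow your approved humane endpoints.

5. Collect the same organs from every mouse and score metastases with the same histological sampling. Record primary tumor size and time since injection, because both affect metastatic burden.

6. Compare tumor take, growth and metastasis with the mouse as the experimental unit. Account for repeated measurements, and report effect sizes with confidence intervals.

You can attribute the lesions in the C7 group to C7. Keep the conclusion specific to this clone and host, since a clone can differ from its parent in many ways besides invasion. A broader claim about invasiveness would need independent clones and further experiments, but your present question needs only this comparison.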